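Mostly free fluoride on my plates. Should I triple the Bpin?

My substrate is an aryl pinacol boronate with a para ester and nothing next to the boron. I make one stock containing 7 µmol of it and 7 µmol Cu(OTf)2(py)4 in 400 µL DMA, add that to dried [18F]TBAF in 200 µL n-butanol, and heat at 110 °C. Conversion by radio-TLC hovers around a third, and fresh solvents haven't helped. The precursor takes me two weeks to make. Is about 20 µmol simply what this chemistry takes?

Plates like yours can result from the order in which the reagents meet. With a combined stock, the copper never spends time with fluoride before encountering boronate, and at low loading that can cost about half the conversion. The idea, still unproven, is that a copper–fluoride complex formed in advance makes transmetalation easier. Tripling the precursor might help, but you could be spending material on something a five-minute wait would fix.

Split your stock and try this:

1. Dissolve 7 µmol of boronate in 300 µL DMA (mg = µmol × molecular weight / 1000). In another vial, dissolve about 4.9 mg of the copper complex in 100 µL DMA.
2. Dry your fluoride with little base, such as 0.75 µmol tetrabutylammonium bicarbonate, and redissolve it in 200 µL n-butanol.
3. **Add the copper solution alone, and give it 5 minutes of stirring at room temperature.** This is the step you are missing.
4. Now add the boronate and stir for 10–15 minutes at 110 °C.
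5. Let it cool, quench with 1 mL water, and run your plate.

The evidence for the gain is limited and the five minutes has not been optimized, so repeat both versions a few times on your compound. If the gain holds, keep the pre-stir and step boronate and copper down together until you approach your minimum acceptable conversion. Pick the heating time t, in minutes, that gives the largest conversion × 2^(−t/109.7).

Stay near your present 1:2 ratio of butanol to DMA, because cutting the alcohol lowers conversion considerably. Extra copper is a poor substitute for the pre-stir, as it buys little and has to be removed later.

Finally, verify the product by HPLC co-injection. Inject an authentic sample of the protodeboronated arene too, since it can elute close to your tracer and bind the same target.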